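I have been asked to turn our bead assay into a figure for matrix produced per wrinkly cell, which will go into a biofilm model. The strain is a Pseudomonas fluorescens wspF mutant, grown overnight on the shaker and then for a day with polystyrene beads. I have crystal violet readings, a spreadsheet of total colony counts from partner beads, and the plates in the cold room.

My denominator needs attention first. Matrix is expensive, so smooth variants, probably carrying suppressors, can spread within one overnight, and beads do not exclude them. If roughly a third of these colonies are smooth, the spreadsheet overstates wrinkly colony-forming units (CFU) by half. That proportion is only a guess from thin evidence, so I need the plates.

I will recount each type separately against ancestral colonies of equal age. For each, CFU per bead = colonies × dilution factor × recovery volume / plated volume. Every replicate gets a total, a wrinkly count and a smooth share. I will also restreak smooth colonies to confirm that they breed true.

Nobody saved the inocula, so I will repeat with three separate wrinkly founders, plating both the dispersed overnight and the bead harvest. I must check for clumps, which undercount wrinkly cells.

Even then, dividing stain by wrinkly CFU credits one type with biomass from both, and the dye stains cells as well as matrix. If the beads are mixed, the modeler gets biomass per total CFU with the composition attached, labeled as a mixed-population value.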